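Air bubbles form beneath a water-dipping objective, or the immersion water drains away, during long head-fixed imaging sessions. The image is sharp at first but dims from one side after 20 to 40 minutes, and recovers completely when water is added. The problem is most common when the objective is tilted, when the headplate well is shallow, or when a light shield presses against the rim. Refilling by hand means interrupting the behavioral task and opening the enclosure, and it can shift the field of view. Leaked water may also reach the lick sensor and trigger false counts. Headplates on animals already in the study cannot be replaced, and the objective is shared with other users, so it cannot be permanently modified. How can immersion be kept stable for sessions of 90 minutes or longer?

Replace the water with clear, water-based ultrasound gel. Dimming from one side that recovers on refilling means the meniscus is retreating, and gel stays put on a tilted, shallow well while having nearly the same refractive index. It usually lasts well beyond 90 minutes.

Use uncolored gel, and centrifuge it in a capped syringe or tube at about 1,000 to 2,000 g for five to ten minutes to remove bubbles. Put a generous blob on the window and a dab on the lens, then lower slowly. Compare brightness and sharpness with water once, and dilute up to 1:1 if it still holds at your tilt. Check with the objective's owner first, and clean it off with distilled water and lens tissue before it dries.

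If you need to stay with water, address these causes in order:

- The light shield is probably wicking water over the rim. Leave a millimeter or two of clearance, or use a nonabsorbent sleeve that seals outside the well.
- The well may be too shallow on its downhill side. Attach an O-ring or printed collar to the dry headplate with Kwik-Cast or Kwik-Sil, which peels off later and also seals cracks in the cement. Check objective clearance.
- Cold water releases bubbles as it warms. Use degassed water at room temperature or slightly warmer, and wet the lens before lowering it.

To tell these apart, run a spare headplate and coverslip at the same tilt for 90 minutes, with and without the shield, with tissue underneath. Wet tissue reveals wicking or spilling, while bubbles in a full well indicate dissolved gas.

If the level still falls, fix fine tubing at the uphill edge and run it to a syringe outside the enclosure. Add 50 to 100 µL between trials as needed, or use a pump matched to the measured loss. A small drip guard above the spout will protect the lick sensor, and in existing data, long unbroken contacts can help identify false licks.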